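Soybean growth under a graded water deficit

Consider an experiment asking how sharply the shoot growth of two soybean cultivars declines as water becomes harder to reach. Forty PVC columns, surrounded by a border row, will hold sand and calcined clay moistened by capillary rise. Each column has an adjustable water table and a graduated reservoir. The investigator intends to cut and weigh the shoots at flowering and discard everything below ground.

A drought response is measured against controls, and controls can be harmed by the column itself. Wick-watered soybean may stay small and root shallowly in unlined PVC. A polyethylene liner therefore belongs in every pipe, even when roots are discarded. That includes borders, which shade their neighbors less if stunted.

This effect is unexplained and known from only one system. Anyone wishing to dispense with liners should first compare shoot mass and rooting depth in replicated columns of both kinds.

1. Raise plants to maturity in the intended clay. Reject products that cause leaf necrosis or early death, however well they wick.
2. Combine three volumes of granitic sand with two of clay.
3. Load a capped base pipe, 10 cm across and 40–60 cm high, with 5 cm of gravel at the inlet and mix above. Add a sight tube and a float valve supplied by the reservoir.
4. Top it with 36-µm nylon mesh and a 50-cm rooting pipe. Insert an open-ended liner and tap in mix, ensuring contact with the mesh.
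5. With water 2 cm beneath the mesh, soak from the top and allow about four days for readings to settle.
6. Sow and keep capped until emergence, then spread 1 cm of gravel.
7. After establishment, lower the treatment water tables, choosing levels from a plot of moisture against height. Expect drops of 10, 20 and 30 cm to cost roughly a fifth, two fifths and just over half of shoot mass.
8. Obtain water use by multiplying reservoir drawdown by cross-sectional area, omitting about four days after each adjustment. Verify steady moisture profiles and negligible loss after harvest.
9. Inspect several control root systems. Poor growth calls for checking the liner and clay, then surface dryness, which a shorter column may relieve.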